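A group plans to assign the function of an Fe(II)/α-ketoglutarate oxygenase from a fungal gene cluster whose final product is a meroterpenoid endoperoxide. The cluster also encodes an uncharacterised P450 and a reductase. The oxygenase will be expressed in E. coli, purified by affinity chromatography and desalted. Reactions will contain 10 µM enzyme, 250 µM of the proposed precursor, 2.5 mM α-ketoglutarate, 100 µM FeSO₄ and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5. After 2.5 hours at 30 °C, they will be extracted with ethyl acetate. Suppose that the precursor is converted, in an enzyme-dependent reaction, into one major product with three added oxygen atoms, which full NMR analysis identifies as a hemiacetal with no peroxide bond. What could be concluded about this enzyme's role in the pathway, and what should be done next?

The tempting reading is that we have a hemiacetal-forming enzyme, leaving the P450 to make the peroxide. Before accepting that, we should ask whether the compound in the NMR tube is the one the enzyme released.

Misassignment is unlikely after full NMR analysis, and enzyme dependence rules out simple oxidation of the precursor by iron and ascorbate. But that control only shows that the enzyme is needed for the first step. It says nothing about what happens afterwards.

Three added oxygens could mean three successive oxidations, which this family can perform. They also fit incorporation of one intact O₂ followed by a hydroxylation, giving a hydroxy endoperoxide. Ferrous iron can cleave such peroxides and rearrange them into hydroxy carbonyl compounds, which can close to hemiacetals with no change in formula. We have 100 µM iron against 10 µM enzyme, so at least 90 µM is outside the active sites, with ascorbate keeping it reduced for 2.5 hours. An endoperoxide might well not survive that.

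Could the missing reductase or a wrong precursor explain a shunt product instead? Either is possible, but we don't need them to explain this result, and testing the P450 next would leave the ambiguity untouched. Repeating the same assay would, too.

So we can conclude that the enzyme oxygenates this precursor, but we can neither call the hemiacetal its true product nor exclude it as the endoperoxide synthase. I lean towards an endoperoxide that rearranged in the assay, with only moderate confidence.

Next we should load the enzyme with iron anaerobically, remove the excess, and run the reaction in air with minimal ascorbate. We would sample from the first minute onwards, quench cold with a chelator and go straight to LC-MS. I expect an earlier species with the same mass but a different retention time. If it appears, we should isolate it, establish the peroxide structurally, and expose it to the original iron and ascorbate without enzyme. Conversion to our hemiacetal would explain the first result, whereas finding only hemiacetal throughout would strengthen the case for looking at the P450.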